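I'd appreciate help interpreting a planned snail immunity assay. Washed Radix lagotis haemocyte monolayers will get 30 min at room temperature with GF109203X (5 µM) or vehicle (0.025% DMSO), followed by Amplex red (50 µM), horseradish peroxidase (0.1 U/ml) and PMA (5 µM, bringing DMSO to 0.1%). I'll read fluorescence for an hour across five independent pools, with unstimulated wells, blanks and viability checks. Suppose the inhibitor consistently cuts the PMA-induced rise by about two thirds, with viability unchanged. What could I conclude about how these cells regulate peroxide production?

Let's imagine we credit protein kinase C (PKC) and turn out to be wrong. Which step could our controls have missed? Peroxide detection is one, since blanks contain almost no peroxide and wouldn't reveal GF109203X quenching resorufin or competing for peroxidase. But we need to lose two thirds of the signal. At 5 µM the compound absorbs very little light, and it faces a tenfold excess of an excellent peroxidase substrate, so that is unlikely. A cell-free peroxide spike with and without inhibitor would check it cheaply.

Could DMSO be responsible? Both arms get the same low concentration for the same time, so it can't reasonably explain their difference.

That leaves selectivity. At 5 µM we could hit other kinases, such as RSK, and we don't know the snail enzymes' sensitivities. Still, PMA activates PKC through its regulatory domain, while the inhibitor blocks its ATP site, making PKC the simplest common target.

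We can therefore conclude that PMA-stimulated peroxide production in these haemocytes depends substantially on PKC-like activity, probably through activation of an NADPH oxidase. We haven't identified the isoform or oxidase, or shown that natural stimuli use this route. The remaining third needn't be PKC-independent, because inhibition may be incomplete.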